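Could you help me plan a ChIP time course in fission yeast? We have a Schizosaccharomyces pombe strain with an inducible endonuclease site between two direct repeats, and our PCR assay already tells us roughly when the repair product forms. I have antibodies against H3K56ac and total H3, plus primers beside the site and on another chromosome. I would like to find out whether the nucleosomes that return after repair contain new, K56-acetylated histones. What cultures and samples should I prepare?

The most useful thing you can add is a culture in which sirtuins are inhibited. ChIP sees only the acetylation that survives until fixation. At a repaired break in budding yeast, sirtuins seem to strip H3K56ac so promptly that its level per H3 barely moves, even with the checkpoint active. Fission yeast also has a sirtuin that acts on K56, Hst4. The evidence for masking comes from a single budding yeast system, however, so let your paired cultures test whether it carries over.

1. Pilot nicotinamide, starting from the budding yeast dose of 25 mM. Check that your cells tolerate it and that bulk H3K56ac increases on an immunoblot.
2. Divide a culture into treated and untreated halves. Add the drug before nucleosomes begin to return, and maintain it until the last harvest.
3. Collect uncut samples, induce the break, and measure cutting and repair in each half. Harvest frequently as the product emerges, since any rise may be brief even with the drug.
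4. Use each chromatin preparation for both immunoprecipitations. Amplify a site about 0.6 kb from the break that is retained after repair, along with your uncut locus.
5. Compute R = (H3K56ac IP/input)/(H3 IP/input), and express it relative to the uncut sample. Graph each locus on its own so that a global drug effect remains visible.
6. Check whether treatment changes checkpoint signaling. Chk1 phosphorylation is the usual damage readout in your organism, taking the place of a Rad53 blot.

A passing peak confined to the break in treated cells would support deposition followed by rapid deacetylation. Whatever the acetyl signal does, use the fall and return of total H3 to decide whether chromatin reassembled. If neither half shows a peak, verify the antibody with an rtt109 deletion and consider whether local transcription creates enough background to hide a small change.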